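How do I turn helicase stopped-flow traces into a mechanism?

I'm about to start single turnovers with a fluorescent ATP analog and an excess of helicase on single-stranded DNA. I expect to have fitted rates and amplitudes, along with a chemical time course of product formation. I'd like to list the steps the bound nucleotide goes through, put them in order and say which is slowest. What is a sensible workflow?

Your next move depends on whether a slow phase follows binding, and neither outcome can be read straight off the trace.

Suppose you see only binding. You can't conclude that nothing else happens, because one analog can miss a phase that another shows. The label may be insensitive, or a fall in fluorescence as product leaves may offset a rise.

First establish that the analog is being hydrolyzed. Then measure binding of its diphosphate to the enzyme-DNA complex, keeping diphosphate in large excess. A plot of observed rate against concentration has slope kon and intercept koff. Verify koff with an unlabeled ADP chase, and divide it by kon to get Kd. Roughly [E]/([E] + Kd) of your product stays bound, with [E] taken after mixing. Enzyme at a concentration equal to Kd therefore holds only half, however much it exceeds the nucleotide.

If a lot would escape, change to a hydrolyzable analog with a tighter-binding diphosphate. No cutoff is established, but about two-thirds bound is enough for RecD2. If almost all stays put, cancellation is unlikely, yet another label is still worth trying because yours may not respond to the step.

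Now suppose you do see a slow phase. Check that its rate doesn't change with enzyme concentration. With mant, make sure it also appears with the single isomer 3′-mant-2′-deoxyATP. Time cleavage by quench-flow and phosphate release with a biosensor.

Even identical rates leave the order open, since rapid cleavage waiting on a slow step runs at that step's pace. The deciding experiment uses ATPγS with the same fluorophore, plus a check that hardly any is hydrolyzed during the trace.

Quote your rates for that analog only, and describe any claim that the step limits cleavage as an inference from similar rates. Put the phase between binding and cleavage only if it remains when hydrolysis is suppressed.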